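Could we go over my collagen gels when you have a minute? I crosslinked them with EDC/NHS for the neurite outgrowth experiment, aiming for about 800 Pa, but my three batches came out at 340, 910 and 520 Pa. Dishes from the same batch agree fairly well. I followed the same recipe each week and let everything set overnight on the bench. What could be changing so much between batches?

My best bet is pH. Collagen assembly and EDC chemistry are both sensitive to it, and small differences when adjusting an acidic stock affect the whole batch. Measure the pH of each mix and hold it within 0.1 unit of your target. For crosslinking, 50 mM MES at about pH 5.5 is a good default, but keep any separate fibril-forming step neutral.

Next is EDC activity, since the powder degrades with moisture and solutions hydrolyze. Use a fresh bottle, store desiccated aliquots at -20 °C, warm them before opening, and dissolve immediately before use.

Bench temperature and collagen delivery could also contribute. Set the gels in a sealed, humid box at a fixed temperature for a fixed time, and dispense the viscous stock by weight.

To check, make three independent mixes on one day with all of this controlled, plus a fourth using your old EDC. If only the fourth is soft, blame the reagent. Measure them at the same age, temperature and hydration, ideally at about 1% strain on a rheometer. Agreement within roughly 15% is good, and you can then tune collagen concentration to reach 800 Pa. If you gel acidic fish collagen directly, you can instead leave it unneutralized and calibrate the EDC dose. Hold the NHS:EDC molar ratio at 0.1, since stiffness can follow dose less predictably at 0.5 to 1.

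If they still scatter and you currently mix EDC in, set the collagen first and crosslink it in a bath, which separates assembly from crosslinking.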